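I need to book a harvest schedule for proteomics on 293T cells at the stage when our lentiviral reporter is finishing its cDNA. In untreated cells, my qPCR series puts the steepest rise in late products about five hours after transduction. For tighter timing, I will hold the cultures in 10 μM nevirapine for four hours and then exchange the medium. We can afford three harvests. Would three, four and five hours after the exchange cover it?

Your schedule assumes that synthesis resumes when the medium changes. After that much nevirapine, cDNA may barely rise for hours, so all three harvests could contain mostly stalled or defunct particles. Evidence is limited, so run a qPCR pilot before booking.

Follow early and late products from the exchange, hourly and then the following day, in pulsed, never-treated and always-treated cultures handled identically. Put them on one untreated scale. Keep your schedule only if the pulsed slope promptly approaches the initial untreated slope. Otherwise, retest with less drug and more washing, or harvest untreated cells around five hours.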